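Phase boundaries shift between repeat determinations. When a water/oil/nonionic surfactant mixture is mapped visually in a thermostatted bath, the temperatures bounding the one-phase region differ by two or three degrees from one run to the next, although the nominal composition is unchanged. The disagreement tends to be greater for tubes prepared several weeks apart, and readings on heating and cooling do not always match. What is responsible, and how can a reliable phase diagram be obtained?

The likeliest cause is composition drift between tubes, with temperature lag explaining the heating and cooling mismatch.

- Ethoxylated surfactants oxidise and absorb water, and lots differ. Use one lot, stored cold and dark under nitrogen.
- Evaporation and weighing errors move steep boundaries. Weigh gram-scale samples to a milligram, seal with PTFE-lined caps and reweigh before each run.
- Separation and clearing take time. Near boundaries, use 0.1 to 0.2 °C steps, stir, then wait at least ten minutes, with a calibrated thermometer beside the tube.

To distinguish these, run an old and a fresh tube together, twice. Disagreement between tubes indicates composition, while dependence on direction indicates lag. If hysteresis persists, check between crossed polarisers for a lamellar phase, and judge by overnight separation. Agreement within about 0.2 °C is realistic.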